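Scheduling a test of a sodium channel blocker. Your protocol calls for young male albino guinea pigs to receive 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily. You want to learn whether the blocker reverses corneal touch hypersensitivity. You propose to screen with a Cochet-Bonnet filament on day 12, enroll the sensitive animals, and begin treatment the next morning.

A day 12 screen risks rejecting animals that would qualify later. Those who use this model see near numbness, swelling and sometimes ulcers around day 10. The numbness passes despite continued dosing, and corneas are hypersensitive by day 21. Keep inducing, subject to veterinary checks and preset humane endpoints, and record the baseline on day 21. Enroll animals whose ulcers have largely healed and that blink at a longer filament than saline controls. Give the blocker from day 22 through day 35 without stopping induction, alongside an untreated model group.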